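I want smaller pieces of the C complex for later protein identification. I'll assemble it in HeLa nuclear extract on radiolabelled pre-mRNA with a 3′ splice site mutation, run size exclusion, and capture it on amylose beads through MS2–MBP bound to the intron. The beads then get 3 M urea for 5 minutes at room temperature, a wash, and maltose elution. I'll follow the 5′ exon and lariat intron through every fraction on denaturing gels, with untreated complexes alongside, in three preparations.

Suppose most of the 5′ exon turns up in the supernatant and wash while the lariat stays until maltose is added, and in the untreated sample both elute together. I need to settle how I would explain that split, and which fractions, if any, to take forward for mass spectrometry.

Your 3′ splice site mutation stalls the complex after the first chemical step, so the 5′ exon is already cleaved and is held only by contacts with U5 snRNA and proteins such as Prp8. The lariat has its own tether through MS2–MBP. Loosening the exon's contacts would therefore give exactly this split.

Urea also acts on the tether, and 3 M is approaching the range where MBP unfolds. But failure of MBP–amylose or MS2–RNA binding would release the lariat early, while nonspecific sticking would prevent maltose from eluting it. Your result excludes both as major effects. Likewise, joint elution in the untreated sample argues against washing, residual nuclease or extract amylase causing the split, provided the RNAs remain full length.

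The more serious possibility is that urea strips the proteins and leaves two bare RNAs, which would look identical on denaturing gels. That would require nearly all the contacts in a heavily interlocked particle to fail within five minutes. Peripheral proteins will probably come off, but stable assemblies such as Sm cores generally tolerate moderate urea, and your own RNA–protein tether survives. Partial disassembly is much more likely than complete stripping.

Urea can also carbamylate lysines through cyanate, which would complicate tryptic digestion and identification. This should be negligible with fresh solution at room temperature, as long as you remove the urea before heating samples.

I would explain the split as urea disrupting the contacts that hold the 5′ exon in the complex, while an intron-associated portion stays on the beads. Take forward both the pooled supernatant and wash and the maltose eluate, with the untreated eluate as a reference, and expect abundant MS2–MBP in the eluates. The supernatant will also contain independently released proteins, so check co-migration with the labelled exon on a native gel or glycerol gradient before calling any of them an exon-bound subcomplex.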